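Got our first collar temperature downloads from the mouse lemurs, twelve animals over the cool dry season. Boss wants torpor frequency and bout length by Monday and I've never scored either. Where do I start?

Start by plotting each animal's collar temperature against time, with ambient temperature overlaid and nights shaded. Torpor usually shows as a fall towards ambient late at night or around dawn, then passive warming and a steep final rise. Once you've seen the patterns, a simple threshold is enough for Monday.

- Clean the records first. Check clocks and time zones, apply any calibrations, and drop the first day or two after collaring and anything after a collar came off.
- Use your lab's threshold if there is one. Otherwise, I'd start with skin temperature below 30°C for at least an hour, checking that this sits clearly below each animal's normal resting values. If collars read very differently, use about 3°C below each animal's normal resting minimum instead.
- Score each bout from the first reading below the threshold until temperature returns above it for two consecutive readings. Record animal, start, end, duration and minimum temperature, and flag bouts cut short by missing data.
- Report frequency as the percentage of complete recording days with torpor. Starting each day at dusk avoids splitting most bouts, and any lasting over 24 hours should stay whole and be reported separately.
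- Calculate frequency and median bout length per animal, then summarise across the twelve, so long records don't dominate.

The main trap is that collars read low when they lose skin contact, so an active lemur on a cold night can look torpid. Those dips tend to be jagged, whereas real entries are smooth. A hot tree hole can also warm a torpid animal past your threshold, so flag bouts that end without a steep rise.

Score two animals by hand, then automate it (rle in R finds the runs) and check that the results agree. Rerun with the threshold 2°C higher and lower, and give your boss the per-animal results, a few annotated traces and a sentence on how much the threshold matters.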